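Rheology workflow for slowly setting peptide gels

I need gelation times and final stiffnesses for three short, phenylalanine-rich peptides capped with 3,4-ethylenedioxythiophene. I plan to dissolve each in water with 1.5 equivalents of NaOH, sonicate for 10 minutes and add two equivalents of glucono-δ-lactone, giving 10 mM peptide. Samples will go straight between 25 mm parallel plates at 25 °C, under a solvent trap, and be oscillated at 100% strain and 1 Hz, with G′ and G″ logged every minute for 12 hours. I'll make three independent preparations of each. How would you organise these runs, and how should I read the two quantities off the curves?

Your chemistry looks reasonable. The base and sonication disperse the peptide, though sonication also warms it, which speeds lactone hydrolysis. A few degrees could shift the timing noticeably, so return the solution to 25 °C first. The solvent trap should keep drying minor.

The plates are the larger concern, because they work the sample as well as measure it. At 100% strain, the rim moves a full gap height each way, about 43,000 times in 12 hours. Peptide fibre gels typically stay linear only to roughly 1%, or a few percent, and yield well below 100%. You would be breaking the network as it forms. The 1 Hz frequency itself is fine.

As written, expect a delayed or missing crossover and a greatly reduced G′, possibly below G″ even for a peptide that gels in a vial. Even the ranking could change, since the three networks may break differently.

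I would first set a pilot gel of each peptide undisturbed and run an amplitude sweep. Then choose a common strain within all three linear ranges, probably 0.1–0.5%. Run the nine fresh preparations in interleaved order, with a fixed gap and loading delay, timing from lactone addition. Take gelation time as the sustained crossing of G′ above G″, or use a fixed G′ threshold above noise if the crossing is unresolved. Take final stiffness as plateau G′, extending the run if it is still rising at 12 hours. Finish with a frequency sweep, then a strain sweep.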